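A drug sensitivity assay is meant to count the cells that survive treatment. With carboplatin, a three-day assay can make resistant and sensitive cancer cells look identical, probably because fatally damaged cells are still present to be stained. Longer exposure can separate them.

Neuron recordings can be premature too. Reducing the protein DPP6 alters cultured cerebellar neurons much less after one week than after two, probably because they are immature. Both measurements can miss an effect that is still developing.

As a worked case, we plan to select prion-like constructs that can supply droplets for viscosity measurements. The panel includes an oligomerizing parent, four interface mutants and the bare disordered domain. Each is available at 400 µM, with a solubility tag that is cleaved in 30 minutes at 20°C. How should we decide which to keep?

Any pass-or-fail screen of unequal candidates can end up selecting for speed. Droplet formation is here the developing effect, like cell death or the electrical change, and judging it when the parent is ready would discard usable mutants.

The length of the wait has to come from experience with these proteins. Weak constructs can remain clear for 10–12 hours after digestion at concentrations that ultimately condense, so an hour or two excludes nothing. Prepare series reaching at least 300 µM, seal them upon adding protease, and keep them at 20°C. Compare the whole panel at a common time of 12 hours or more, and revisit clear wells at 24 hours before dropping any construct.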